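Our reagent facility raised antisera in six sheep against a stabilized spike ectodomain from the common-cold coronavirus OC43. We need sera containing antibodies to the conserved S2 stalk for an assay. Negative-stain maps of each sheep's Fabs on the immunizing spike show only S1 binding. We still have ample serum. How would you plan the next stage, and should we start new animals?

Hold off on new animals until you have examined all six sheep on a second spike. Abundant antibodies specific to the immunogen may dominate your images while rarer S2 antibodies go unseen.

1. Obtain a related, stable prefusion spike the sheep never received, with conserved S2 but a divergent S1. Confirm serum binding by ELISA, since a probe they cannot recognize will tell you little.
2. Put each sheep's Fabs into two tubes, one per spike. Incubate and purify them alike, and collect comparable numbers of particles.
3. Note the bound sites and any spike disassembly. Merge the two results for each sheep, keeping the original spike for the S1 responses its relative may miss.
4. Choose sera from those merged lists, treating each as a minimum.

I am extrapolating from limited experience with HIV Env. Remake the original complexes to see whether another sampling finds S2 Fabs anyway, and try competition with a known S2 antibody before rejecting any serum.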